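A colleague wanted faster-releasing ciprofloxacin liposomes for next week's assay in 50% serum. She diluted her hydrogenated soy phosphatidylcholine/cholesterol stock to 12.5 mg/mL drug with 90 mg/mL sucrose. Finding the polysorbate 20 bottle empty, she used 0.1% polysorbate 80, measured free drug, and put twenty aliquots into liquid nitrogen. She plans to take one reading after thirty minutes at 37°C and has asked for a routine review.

Thaw one aliquot now, checking for deposits or growing cloudiness over thirty minutes. Expect agglomeration, because sucrose does not protect these liposomes when they are frozen with polysorbate 80. Remake them with polysorbate 20 or Brij 30.

Even then, she will mainly gain a burst, since freezing crystallizes the retained drug and roughly halves its release rate. One reading would hide this. She should measure percent free drug after thawing (R0) and at thirty minutes (R30), then calculate 100 × (R30 − R0)/(100 − R0). For faster release throughout, she should use 0.2–0.4% polysorbate 20 under hypotonic conditions, unfrozen.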